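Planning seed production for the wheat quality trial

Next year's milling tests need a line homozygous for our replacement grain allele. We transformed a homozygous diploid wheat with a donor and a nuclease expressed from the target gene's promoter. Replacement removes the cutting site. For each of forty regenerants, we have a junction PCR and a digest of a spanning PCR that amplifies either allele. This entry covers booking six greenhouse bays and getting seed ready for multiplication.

1. Assign bays first to plants with a fully resistant amplicon and any junction, even an oversized one. Losing both sites probably marks the strong, early cutting that yields heritable replacement. Extra junction length can reflect end joining on one side of a true event.
2. Give leftover bays to half-cut plants. Even with correct junctions, they may supply no usable seed. Our donor contains the target promoter, so it can recombine into that junction and integrate elsewhere. Other changes miss the germline.
3. Schedule a selfing generation before multiplication, since end joining alone also causes resistance. Twelve offspring give a 97% chance of including a homozygote from a nonchimeric heterozygote. Sow more if you suspect chimerism.
4. Keep offspring that retain the junction, lack the original allele and show only donor-derived sequence in the spanning product. This excludes plants carrying a mutated second allele.
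5. Check both ends by DNA blotting and long-range PCR, because one correct end does not guarantee the other.
6. Book multiplication and milling only after confirmation. The ranking has little evidence behind it and cannot predict how many families will succeed.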